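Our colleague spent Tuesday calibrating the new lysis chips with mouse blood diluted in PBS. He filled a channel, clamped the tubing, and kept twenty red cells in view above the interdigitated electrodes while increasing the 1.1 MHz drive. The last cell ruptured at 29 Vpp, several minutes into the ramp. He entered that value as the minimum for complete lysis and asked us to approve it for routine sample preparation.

This value should not be approved. With the tubing clamped, negative dielectrophoresis holds cells over the weak-field electrode centres, and the long ramp may eventually have killed them by heat. Moving cells must cross the strong-field edges and can lyse at lower settings.

He should repeat under steady flow, in short, temperature-monitored runs. After several transit times, he should check that cells enter without exiting or accumulating, and reappear with the power off. He should then step down by 1 V until some survive, reporting the lowest clearing voltage for each flow speed.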